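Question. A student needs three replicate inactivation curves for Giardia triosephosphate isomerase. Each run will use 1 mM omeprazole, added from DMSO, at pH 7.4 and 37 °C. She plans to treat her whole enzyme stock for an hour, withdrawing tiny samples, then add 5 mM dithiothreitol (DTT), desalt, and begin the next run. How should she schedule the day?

Model answer. The timetable relies on resetting the material, using a reversal that belongs to another set of reaction conditions. Change how a compound becomes reactive, and it may leave a different linkage that the reset cannot touch.

DTT cleaves the disulfides made by acid-activated omeprazole, but this plan contains no acid. The half-life at 1 mM is about 15 minutes, so without reversal her second run would start with roughly 6% of the original activity, and her stock would be spent.

With this enzyme, that is what to expect. Unacidified drug gives reduction-resistant cysteine adducts, probably thioethers at benzimidazole carbon 2. DTT arrests the decline without recovering activity or thiols.

She should divide the stock before adding any drug, making three smaller reactions and three solvent controls. Staggered by a few minutes, all can be followed in one morning, with each aliquot used once.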